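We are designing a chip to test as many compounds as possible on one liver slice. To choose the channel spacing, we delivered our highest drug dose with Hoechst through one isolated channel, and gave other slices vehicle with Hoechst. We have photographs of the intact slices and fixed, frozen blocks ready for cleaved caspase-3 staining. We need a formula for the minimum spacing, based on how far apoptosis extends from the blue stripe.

If the response extends a distance R from a lane center, and each scoring strip has width w, a neighbor's response stays outside that strip when spacing exceeds R + w/2. Keeping the response zones entirely apart requires more than 2R. Both formulas depend on locating the center.

During delivery, Hoechst labels nuclei near the channel. That pattern can survive fixation and sectioning, yet spread to all nuclei on wetting, probably because residual dye reaches cells that are now permeable. A stained section may therefore show a widened stripe or none. The center must come from an image taken before any liquid is added.

1. Cut serial sections perpendicular to the lane.
2. Warm the frozen slides in a closed container with desiccant, then air-dry them in the dark.
3. Image the dye and whole tissue outline without buffer, mountant or coverslip. Confirm that the stripe and labeled delivery surface are visible and agree with the intact photograph.
4. Immunostain that section. If a slide was wetted before imaging, use its dry neighbor for the map.
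5. Align the images by edges and holes, never by apoptosis. Keep alignment error much smaller than the strip width.
6. Transfer the dry lane center. In strips of equal width and depth at increasing distance x, calculate f(x) = caspase-positive area / tissue area.
7. Take R as the distance beyond which f(x) is indistinguishable from vehicle. Apply the spacing formula, allowing a margin for variation between slices.

Do not substitute the dye's width for R, since the drug may act farther away. To measure dye penetration itself, promptly freeze separate tissue without fixation.

Spreading on wetting has been observed qualitatively in tumor slices, and its speed and mechanism are untested. Check your liver material by imaging a spare section dry and again in buffer.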